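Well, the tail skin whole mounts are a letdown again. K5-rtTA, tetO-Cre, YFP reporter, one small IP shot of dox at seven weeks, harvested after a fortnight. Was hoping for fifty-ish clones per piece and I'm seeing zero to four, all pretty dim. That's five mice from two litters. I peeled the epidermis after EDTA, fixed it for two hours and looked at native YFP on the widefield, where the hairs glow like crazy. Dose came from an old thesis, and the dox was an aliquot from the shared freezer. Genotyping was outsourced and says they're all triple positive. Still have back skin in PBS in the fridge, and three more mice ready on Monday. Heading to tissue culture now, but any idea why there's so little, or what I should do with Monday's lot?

My best bet is too little active dox, with weak detection hiding some clones. Dose affects clone number, but shouldn't make a recombined reporter dim.

- Native YFP is faint after fixation, especially against hair. Stain your existing whole mounts with anti-GFP and a far-red secondary, then use a confocal. If plenty of clones appear, the induction was fine.
- The dose may be too low or the aliquot degraded. Make fresh dox in saline and protect it from light.
- Less likely, tetO-Cre is silenced or a genotype is wrong, which a strong induction will expose.

Fix the back skin today in 4% PFA and stain sections, though a negative means little after storage in PBS.

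On Monday, if your protocol allows, give one mouse the thesis dose made fresh, one five to ten times that (up to about 2 mg), and one 2 mg/ml in sweetened drinking water for a week as a positive control. Hold off if the staining has already solved it. Take ear punches first for regenotyping and a leak check. Harvest at one to two weeks, fix for 30 minutes and stain.

If the water mouse lights up, just titrate the injection. If it stays dark with correct genotypes, try another tetO-Cre breeder or K14-CreER.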